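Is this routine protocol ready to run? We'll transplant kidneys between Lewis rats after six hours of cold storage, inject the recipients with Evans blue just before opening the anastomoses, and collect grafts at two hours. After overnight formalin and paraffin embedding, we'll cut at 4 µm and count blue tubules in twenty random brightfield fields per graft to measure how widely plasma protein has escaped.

One step has nothing to validate it: you take for granted that what colours a whole tissue will also colour a fine slice of it after embedding. If it doesn't, a negative field looks the same whether the label was absent or merely undetectable. Limited thickness and solvent extraction could each do that, though neither has been shown responsible in kidney.

After warm arterial clamping, rat kidneys can turn dark blue while their sections show dye only in blood that entered after injection. Cold-stored grafts are a different injury, but the histology is the same, so I suspect you would count very few tubules and overrate your preservation.

Change the readout before you start. Locate escaped protein by staining for albumin, and rely on Evans blue for the graft's gross appearance and for where blood got in. Begin with rabbit anti-albumin at 1:1000 overnight at 4 °C and peroxidase secondary at 1:400, followed by DAB, including a peroxidase block and no-primary graft sections. In the first grafts, count both ways on consecutive sections. Many brown tubules with few blue ones would show that the problem extends to transplants. Use your twenty fields, divided among zones, to count luminal or diffuse cytoplasmic albumin staining.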